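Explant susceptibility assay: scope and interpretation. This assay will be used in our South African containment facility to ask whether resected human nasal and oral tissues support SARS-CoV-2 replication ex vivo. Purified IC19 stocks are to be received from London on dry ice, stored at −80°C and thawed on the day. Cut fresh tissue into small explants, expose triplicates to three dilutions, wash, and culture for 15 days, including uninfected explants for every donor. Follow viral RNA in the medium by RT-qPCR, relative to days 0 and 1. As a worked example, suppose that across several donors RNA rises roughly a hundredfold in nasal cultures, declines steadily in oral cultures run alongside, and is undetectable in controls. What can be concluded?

My first thought is that RNA outlasts infectivity, so a stock damaged in transit could give a steady decline that looks like resistance. But dry ice and −80°C storage preserve this virus well, with a thaw typically costing roughly a few-fold at most. More decisively, the same stock gave a hundredfold rise in nasal tissue alongside. Dead virus cannot do that, so shipping does not explain the contrast.

Could leftover inoculum mislead me? Virus released from tissue after washing might lift the early readings, but it is a finite pool, and a hundredfold rise above both day 0 and day 1 is far beyond plausible release. In oral cultures, residual RNA could conceal a trickle of production, but a steady fall means that any production stays below losses from decay and medium changes.

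I also wonder whether the oral tissue dies too soon. Explants can deteriorate over 15 days, but a replication cycle takes roughly 8 to 12 hours, so growth should appear within two to four days. The tissue would have to fail almost immediately across several donors, which is unlikely for fresh mucosa, and histology of the uninfected explants could confirm its condition.

I would conclude that the nasal tissue supports IC19 replication ex vivo, while the sampled oral tissue shows no detectable productive replication at these doses and under these conditions. That does not exclude low-level or abortive infection, or susceptibility at other oral sites or in living people. Showing that the nasal progeny is infectious would require titration.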